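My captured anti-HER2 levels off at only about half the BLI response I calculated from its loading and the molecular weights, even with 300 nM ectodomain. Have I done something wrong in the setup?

Probably not. Half the calculated response is common in BLI. The molecular weight ratio comes from SPR, where signal tracks mass closely. BLI measures optical thickness, which also depends on shape, orientation and packing. Some antibody sites will also be inaccessible, especially to something as large as the HER2 ectodomain.

For a typical anti-HER2 with a KD of a few nanomolar or better, 300 nM is saturating. If 100 and 300 nM approach the same plateau and the reference-subtracted series fits a 1:1 model, carry on with Rmax as a fitted parameter. The rate constants don't depend on reaching the theoretical value.

If the fits are poor or you need stoichiometry, check these in order:

1. Test for crowding by loading a third as much antibody. If the response per unit loaded rises, keep the lower loading.
2. Check the loading figure. Read it from the baseline after washing, since loosely bound antibody and buffer shifts can inflate it.
3. Test for inactive antibody by running a fresh lot or trastuzumab at matched loading. If yours gives much less, check it by SEC and repurify or replace it.
4. If you capture on protein A, extend the 300 nM step for up to two hours. Some antibodies leave faster once antigen binds, lowering the plateau. If the raw trace falls faster than a loaded sensor in buffer, compare with amine-coupled antibody.

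For kinetics, load about 0.5 nm and run threefold dilutions from 100 nM, with a loaded sensor in buffer as reference. To establish whether both arms bind, use SEC-MALS or mass photometry.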